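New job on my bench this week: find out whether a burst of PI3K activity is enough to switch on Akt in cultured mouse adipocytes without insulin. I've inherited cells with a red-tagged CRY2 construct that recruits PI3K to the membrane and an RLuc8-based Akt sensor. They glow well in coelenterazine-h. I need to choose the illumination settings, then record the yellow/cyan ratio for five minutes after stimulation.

CRY2's absorption peak is tempting, but seconds of light near 440 nm can reversibly dim RLuc8 with this substrate. Cyan suffers most, so yellow/cyan rises for up to about two minutes and would pass for Akt activity. I'll use narrowband 490 nm for 100 ms instead, starting at roughly 55 µW/cm², which should trigger CRY2 while leaving the sensor undisturbed. I can't assume those settings transfer to adipocytes, so I'll check that the red tag reaches the membrane and that identically pulsed cells with sensor and substrate, but no CRY2, keep a level ratio.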